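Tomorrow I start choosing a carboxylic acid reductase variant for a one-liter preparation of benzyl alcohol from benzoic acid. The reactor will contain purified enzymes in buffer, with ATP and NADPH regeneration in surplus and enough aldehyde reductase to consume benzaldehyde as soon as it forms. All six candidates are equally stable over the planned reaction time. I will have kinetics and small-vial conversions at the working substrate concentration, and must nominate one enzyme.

Conversion figures like these come from how much acid each enzyme turns over in a fixed time. At equal loading and equal stability, more acid remaining means a slower catalyst.

I would hesitate to rank that way for a living production strain. There, a slow reductase with an average flask titer can prove the better producer in a fermenter. It probably does so by limiting aldehyde poisoning, although relief from ATP and NADPH consumption is also possible. In that setting I would compare reduced activity against wild type before eliminating anything.

My reactor has no cells whose growth could suffer, though. Benzaldehyde is removed immediately, so it cannot accumulate and harm the enzymes, and regeneration more than covers the cofactor demand. Neither route leaves a penalty for speed, and a slower variant would only need more time or more protein.

There is no reason to spend a reactor run on a deliberately slow candidate. I will rank the six by rate at our benzoic acid concentration, see that the vial conversions agree, and nominate the fastest.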